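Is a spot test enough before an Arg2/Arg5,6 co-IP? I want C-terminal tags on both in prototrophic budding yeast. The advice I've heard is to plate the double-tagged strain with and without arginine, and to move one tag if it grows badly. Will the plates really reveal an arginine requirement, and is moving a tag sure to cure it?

Yes, the plates reveal it. In one background at least, these tags together cause arginine auxotrophy while each alone grows normally, so test the combination itself. Spot washed dilutions of two independent, verified double-tagged isolates on minimal medium with and without 1 mM arginine, beside untagged and both single-tagged controls. Repeat for each genotype, because the failing pair changes.

Moving a tag is worth trying, but nobody can promise a cure, so retest the rebuilt strain. Start your co-IP once both isolates match the controls.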